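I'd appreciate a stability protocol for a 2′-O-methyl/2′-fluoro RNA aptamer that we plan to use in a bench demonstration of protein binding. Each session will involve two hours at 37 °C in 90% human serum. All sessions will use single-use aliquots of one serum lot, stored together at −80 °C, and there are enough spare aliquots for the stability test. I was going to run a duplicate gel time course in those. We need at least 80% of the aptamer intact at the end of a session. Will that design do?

Yes, that design answers your question. A single serum misleads when its result has to stand for other sera, since half-lives of aptamers like yours differ more than tenfold between mild and reactive human samples. Your aptamer will only ever meet the lot you are testing, stored in the same way. The half-life in that lot is the one you need.

1. Thaw spare aliquots exactly as you will for a session, and give them no extra treatment.
2. Prepare the aptamer as you will for the demonstration. Make two independent reactions at its working concentration in 90% serum.
3. Remove a starting sample immediately after mixing, and put the tubes at 37 °C.
4. Sample again at 15 minutes and at 1, 2 and 4 hours. The 2-hour point tests your requirement directly. Add a 24-hour point if you want a better estimate of slow decay.
5. Stop each sample at once with your usual denaturing stop procedure, and freeze it until the series is complete.
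6. Run the samples on a denaturing gel, with untreated aptamer to mark the full-length position and a serum-only lane to show background. Keep the exposure below saturation.
7. Subtract background and divide each full-length signal by the starting signal for that reaction.
8. If decay is roughly exponential, plot the natural logarithm of that fraction against time. The half-life is 0.693 divided by the magnitude of the slope. If over half remains at your last sample, state that the half-life exceeds that time.

Under exponential decay, keeping 80% for two hours requires a half-life of a little over six hours, but base the decision on the direct reading. If both reactions are at least 80% intact at two hours, accept the aptamer and run the sessions with that lot.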